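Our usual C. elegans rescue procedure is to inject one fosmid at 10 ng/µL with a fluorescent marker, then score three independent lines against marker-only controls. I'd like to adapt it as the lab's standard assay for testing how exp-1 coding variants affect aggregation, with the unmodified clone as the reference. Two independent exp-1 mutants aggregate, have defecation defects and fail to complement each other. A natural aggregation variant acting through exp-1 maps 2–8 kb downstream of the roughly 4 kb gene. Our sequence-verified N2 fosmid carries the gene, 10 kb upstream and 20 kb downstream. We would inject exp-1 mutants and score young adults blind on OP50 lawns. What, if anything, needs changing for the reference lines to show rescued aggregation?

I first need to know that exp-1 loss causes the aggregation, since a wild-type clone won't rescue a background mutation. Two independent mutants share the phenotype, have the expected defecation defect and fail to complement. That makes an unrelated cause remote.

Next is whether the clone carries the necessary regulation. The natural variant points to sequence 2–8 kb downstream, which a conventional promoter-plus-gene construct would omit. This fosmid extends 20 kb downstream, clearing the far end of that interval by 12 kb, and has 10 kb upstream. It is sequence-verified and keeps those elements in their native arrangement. But would any of my evidence have revealed a required element beyond its ends? Complementation identifies the gene, sequencing verifies what is in the clone, and mapping locates a difference between strains. None tests how much DNA is sufficient. With regulation already acting from well outside the coding sequence, I can't assume that either flank is long enough.

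Logic leaves the matter open there. What the limited experimental evidence at this locus indicates is that one fosmid generally fails to correct aggregation, even though a short construct corrects defecation. Overlapping clones extending some 25 kb upstream and 40 kb downstream can correct it. Why so much helps is unsettled, as is whether both flanks need that length, but my clone has only about half as much on each side.

I'll therefore inject a pair of overlapping N2 fosmids covering that wider region, at 10 ng/µL apiece with the marker, and let them recombine in the array. Injecting each separately will tell me whether the combination is necessary. I'll score three lines per mixture against marker-only controls, and hold off on coding variants until the reference clearly reduces aggregation.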